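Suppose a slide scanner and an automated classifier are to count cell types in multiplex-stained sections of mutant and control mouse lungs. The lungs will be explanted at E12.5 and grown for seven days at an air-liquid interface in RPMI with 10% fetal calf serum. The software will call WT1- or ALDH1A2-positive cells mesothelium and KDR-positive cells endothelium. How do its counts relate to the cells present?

Each count equals true members that stain plus other cells that stain. It therefore tracks a cell type only while the marker stays faithful. In these explants, WT1, ALDH1A2 and KDR depart from their in vivo patterns even in controls, by an amount still unmeasured, and the classifier inherits that error. EMCN, ACTA2, TAGLN and POSTN remain broadly faithful.

It follows that you must test faithfulness first. Stain control explants alongside uncultured E14.5 and age-matched lungs, score blind, and give the classifier only markers that label the right structures in both settings. If mesothelium can't be reliably identified, count it in uncultured lungs.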